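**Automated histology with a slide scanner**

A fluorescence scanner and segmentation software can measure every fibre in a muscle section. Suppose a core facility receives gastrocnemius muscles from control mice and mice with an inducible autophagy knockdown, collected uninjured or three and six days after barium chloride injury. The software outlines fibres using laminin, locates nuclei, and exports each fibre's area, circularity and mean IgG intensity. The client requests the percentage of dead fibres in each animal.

The usual pipeline labels every fibre above an intensity cutoff as dead, but intensity establishes only that the membrane let IgG through. Where autophagy is reduced, fibres over much of a section may do so and apparently survive. The resulting error can reach tens of percentage points in a single group. The classifier must therefore use morphology and surroundings as well.

1. **Scan complete sections.** Permeability can extend well beyond the lesion. Align adjacent sections stained with H&E and for embryonic myosin and dystrophin. Use non-mouse primaries to avoid detecting endogenous IgG in those channels.
2. **Calibrate within groups.** Obtain the IgG cutoff and normal size and shape ranges from each group's uninjured muscles, since knockdown fibres may start smaller.
3. **Map the infiltrate.** Identify dense accumulations of nuclei and confirm them on H&E.
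4. **Divide the positive fibres.** Assign those surrounded or invaded by cells, typically small or irregular, to the necrotic class. Assign those with normal dimensions, peripheral nuclei and no surrounding infiltrate to the leaky class. Leave cytoplasmic dystrophin out of this rule, as both can show it.
5. **Review the labels blind.** Retain separate categories for undamaged, regenerating and uncertain fibres.
6. **Export results by mouse.** Give 100 × necrotic / all fibres and 100 × leaky / all fibres. Add lesion area and necrotic density within it, noting that higher density may mean more death or slower clearance.
7. **Test the labels against day 6.** A surviving region should hold full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin. A replaced region should hold small, centrally nucleated fibres expressing embryonic myosin. Both lose their IgG.

The supporting evidence is confined to one mouse line, with survival inferred from separate animals. Each new model needs this check before its leaky fibres are described as survivors.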